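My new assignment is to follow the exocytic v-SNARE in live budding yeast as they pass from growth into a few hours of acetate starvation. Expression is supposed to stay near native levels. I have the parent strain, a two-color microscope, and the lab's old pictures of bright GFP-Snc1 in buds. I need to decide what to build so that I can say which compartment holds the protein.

I should tag Snc2 with one N-terminal GFP, using the SED5 promoter at its own locus, and pair it with Drs2-3xmCherry. Those bright Snc1 buds owe much to overexpression. With modest expression and starvation, hardly any cells retain Snc1 foci, although Snc2 still lights up the reorganized trans-Golgi network. Drs2 suits the job because it is embedded in the membrane, while peripheral markers may fall off. I will tally foci-bearing cells in both colors and then confirm overlap. Since this behavior is known from just one background, I will also build the matching Snc1 strain.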